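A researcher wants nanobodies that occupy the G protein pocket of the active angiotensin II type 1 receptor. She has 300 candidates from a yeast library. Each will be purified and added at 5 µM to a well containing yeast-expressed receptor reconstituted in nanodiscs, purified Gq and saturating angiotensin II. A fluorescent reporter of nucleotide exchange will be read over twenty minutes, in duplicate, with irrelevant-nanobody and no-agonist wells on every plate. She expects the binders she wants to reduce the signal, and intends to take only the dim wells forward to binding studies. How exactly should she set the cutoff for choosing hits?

The first issue is whether a wanted nanobody would actually dim its well. Such binders stabilise the active receptor, which might suggest a brighter signal, but a receptor with its pocket occupied cannot also engage Gq. Saturating angiotensin II leaves little room for improved agonist binding to compensate, so inhibition is the right expectation.

Next comes the size of the effect. At 5 µM, assuming the usual large excess over receptor, a nanobody with a dissociation constant of 500 nM would occupy about 90% of pockets, and one at 5 µM about half. Competition from Gq will lower these figures, although guanine nucleotide keeps its complexes with the receptor short-lived. Useful binders should therefore register, but demanding near-complete inhibition would discard the modest affinities common in library clones.

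Timing could conceal some inhibition, because a partly blocked receptor may catch up if the controls exhaust their Gq within twenty minutes. Using the early, linear slope avoids this. Nanobodies that bind Gq or displace angiotensin could also dim wells, but the planned binding studies can sort those out.

That leaves noise. With roughly normal scatter, a one-sided threshold of three standard deviations would pass fewer than one inactive candidate in 300 by chance, even before requiring duplicates to agree. The scatter should come from control wells, since a preselected collection may contain many real inhibitors.

The screen is very likely sound and can proceed as planned. On each plate, she should scale initial rates so that the irrelevant-nanobody mean is 0% inhibition and the no-agonist mean is 100%. A hit is a candidate whose duplicates both fall more than three standard deviations below the irrelevant-nanobody mean, estimated from at least eight such wells. With control scatter of 10% of the window, that means more than 30% inhibition. Hits can then enter binding studies in order of strength.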